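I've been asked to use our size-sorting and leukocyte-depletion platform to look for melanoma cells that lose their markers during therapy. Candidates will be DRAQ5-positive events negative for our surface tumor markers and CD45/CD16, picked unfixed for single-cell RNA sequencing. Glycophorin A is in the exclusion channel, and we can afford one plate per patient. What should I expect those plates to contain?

The usual fear would be plates full of erythroblasts, but excluding glycophorin A deals with those.

What bothers me more is that DNA is the only positive evidence that a candidate is a cell. Every other criterion, apart from size, is an absence. An object can lack all its surface markers simply by lacking a surface, and each round of exclusion then makes such objects a larger share of what remains.

A bare nucleus fits my definition perfectly. It can be large enough for the sorter, it carries nothing for the beads, and it fails every antibody. After this enrichment, bare nuclei can be the largest background class, roughly two thirds of events without tumor or leukocyte markers. That figure is tentative, but removing erythroblasts can only raise their share. So I should expect mostly nuclei, and could waste the plates while greatly overestimating marker loss.

I need to recognize them before picking. I'll add fluorescent concanavalin A for the nuclear envelope and CD41 for megakaryocytes, and establish the lectin cutoff with intact cells and nuclei that I isolate on purpose. Healthy blood will go through identically. Lectin-positive, lineage-negative events with no cytoplasm in brightfield will be logged as bare nuclei, of unknown origin. With leukocytes, erythroblasts and megakaryocytes, that can explain over 90% of the background, and I'll spend the wells on intact cells from the unclassified remainder.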